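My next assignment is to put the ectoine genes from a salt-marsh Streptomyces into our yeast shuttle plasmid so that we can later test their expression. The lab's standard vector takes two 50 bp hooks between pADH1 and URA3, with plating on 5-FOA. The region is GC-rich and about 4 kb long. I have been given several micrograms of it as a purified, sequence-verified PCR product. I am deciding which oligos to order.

The question for me is whether 50 bp gives enough homology. Short hooks can fail when yeast must recover a large, rare fragment from a whole genomic digest. For that job I would place 1 kb arms outside the URA3 cassette, because they would never fit behind the promoter.

My insert, though, is a small purified amplicon. Practically every donor molecule is the right one, and its ends can match my hooks exactly. This is ordinary yeast gap repair, for which 50 bp is routinely ample. Amplifying longer arms would add work without solving any problem I have.

I will order the standard hooks, matching the two ends of the product in the proper orientation, and keep the whole insertion between promoter and URA3 within about 130 bp. After cutting between the hooks, I will cotransform vector and amplicon and select for the backbone marker on 1 mg/ml 5-FOA. Then I will check both junctions in several colonies and sequence one recovered plasmid.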